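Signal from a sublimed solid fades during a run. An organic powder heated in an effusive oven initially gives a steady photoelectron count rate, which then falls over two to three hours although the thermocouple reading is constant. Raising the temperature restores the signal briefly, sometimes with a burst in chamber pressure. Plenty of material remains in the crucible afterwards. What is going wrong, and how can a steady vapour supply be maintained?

Most likely the powder is sintering or forming a crust, which reduces the evaporating area. Extra heat cracks it and releases trapped vapour, hence the pressure bursts. Mix the lightly ground sample with two or three volumes of clean, dry quartz sand or glass beads, or spread it thinly over quartz wool. Degas for a few hours, 30 to 50 °C below working temperature, then approach at about 1 °C per minute.

The next candidate is condensation in a cool nozzle, which also gives bursts as the plug clears. Keep the nozzle 10 to 20 °C hotter than the crucible, heating it first and cooling it last.

Inspect the cooled oven after a faded run, without reheating it. A hard cake means sintering, while deposits in the orifice mean clogging. Darkened residue or a changed NMR spectrum indicates decomposition, which calls for a lower temperature and a wider crucible. If everything looks fresh, the powder may be losing thermal contact, so use a shallow bed in a snug metal crucible with the thermocouple attached directly.

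Should the fading persist, use smaller charges and reload on a schedule, since chasing the signal with heat risks degrading the sample. Record short sweeps with a regular reference peak so that you can correct the remaining decline.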